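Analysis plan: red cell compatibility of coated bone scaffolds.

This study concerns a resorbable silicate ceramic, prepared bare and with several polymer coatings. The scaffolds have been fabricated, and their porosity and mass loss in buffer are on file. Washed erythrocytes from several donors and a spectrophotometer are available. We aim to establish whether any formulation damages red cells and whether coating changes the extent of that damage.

The primary comparison will be hemolysis at 24 hours, with the one-hour value reported beside it. A dissolving ceramic keeps altering its medium, so formulations that all pass a conventional short assay may later cause substantial and very unequal lysis. Early agreement will not be taken to mean that coating has no effect, and mass loss will not serve as a proxy.

**Setup.** Each formulation will have separate triplicate tubes for each donor and time. We will start with 90 mg of scaffold in 0.9 mL of 1% washed erythrocytes in sterile phosphate-buffered saline, an unvalidated loading that will be identical across groups. Each time will have its own saline negative control, water-lysed positive control and cell-free scaffold blanks, because cells age and particles accumulate overnight.

**Measurement.** After incubation at 37 °C, we will pellet the cells and centrifuge the supernatant again. A is absorbance at 541 nm minus absorbance at 700 nm, less the matching blank. Using controls from the same time, we will calculate:

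Hemolysis (%) = 100 × (A_sample − A_negative)/(A_positive − A_negative).

**Quality checks.** Appreciable lysis in the overnight negative control will trigger a repeat with fresher cells. If every formulation approaches complete lysis, we will lower the loading or use an intermediate time. We will record supernatant pH and incubate scaffolds with dilute lysate for 24 hours, since hemoglobin loss could resemble protection.

**Interpretation.** Values below 2% will be classed as non-hemolytic and those above 5% as hemolytic, noting that these limits were set for short assays. Evidence for delayed lysis is limited and its onset is unknown, so we will add 3- and 8-hour tubes if timing becomes relevant. Closed tubes without plasma or fluid exchange probably overstate damage. Late lysis will therefore prompt follow-up without being treated as proof of harm in vivo.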